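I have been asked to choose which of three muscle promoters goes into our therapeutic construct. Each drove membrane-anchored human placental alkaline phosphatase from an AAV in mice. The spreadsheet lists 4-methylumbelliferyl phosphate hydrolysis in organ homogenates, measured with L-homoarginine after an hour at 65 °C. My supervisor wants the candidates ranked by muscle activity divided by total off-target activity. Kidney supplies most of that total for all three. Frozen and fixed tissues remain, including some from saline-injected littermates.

I should keep kidney out of the ranking until I know where its activity comes from. Mouse kidney can retain high endogenous phosphatase activity despite heat and homoarginine. If that dominates every denominator, I will mostly be ranking muscle strength, and I could pick a strong promoter that leaks in liver.

The evidence for this background is limited and gives me no number to subtract. I will therefore run every organ from several saline littermates beside the treated samples, calibrate against placental phosphatase, and normalize to protein. For each organ I need the treated mean minus the saline mean, with a confidence interval. I will also stain the fixed tissues, including saline controls and a known positive.

If both kidney groups read similarly high and neither stains, I will exclude kidney from the ratios and explain why, noting that weak expression could be hidden. Kidney counts against a candidate only if an excess over saline is backed by staining or reporter mRNA.

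Before recommending a winner for this capsid, route and dose, I will check by qPCR that its silent organs received vector.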